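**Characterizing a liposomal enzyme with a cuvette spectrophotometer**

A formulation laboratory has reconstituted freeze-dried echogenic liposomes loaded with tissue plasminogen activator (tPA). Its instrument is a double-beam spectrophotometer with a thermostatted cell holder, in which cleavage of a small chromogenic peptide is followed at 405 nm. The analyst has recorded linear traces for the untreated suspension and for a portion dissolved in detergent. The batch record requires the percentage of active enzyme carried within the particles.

The difference between these traces can badly underestimate loading. Enclosed tPA in such liposomes can still cleave small peptides, so it contributes to the untreated rate and is counted as external. It remains shielded from the protein inhibitor PAI-1, which provides a better way to distinguish the pools.

1. Adjust the suspension to 3–5 µM tPA in 20 mM HEPES, 130 mM NaCl, pH 7.4. Process matched free tPA alongside it.
2. Prepare four tubes of equal final volume: buffer only (A), PAI-1 (B), Triton X-100 (C), and Triton with PAI-1 (D).
3. Add Triton first, at 0.5%, followed by active PAI-1 in two- to fourfold molar excess over total tPA. Allow five minutes at room temperature for each.
4. Dilute 40-fold, then serially, in buffer containing 1 mg/mL BSA.
5. Mix equal volumes of sample and 2 mM substrate in the cuvette. Record blank-corrected initial slopes at dilutions where rate is proportional to concentration.
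6. Calculate the enclosed percentage as **100 × B/A**. Report the background, 100 × D/C, beside it.

Activity remaining in B may resemble failed inhibition, but it is the quantity sought. Confirm that free tPA is almost fully inhibited, that D lies well below B, and that additional PAI-1 lowers B no further. Such protection establishes shielding, although it does not prove that the enzyme lies in the lumen.

The supporting evidence comes from one formulation with Pefachrome tPA, and laboratories disagree on how much activity lysis adds. Each preparation and substrate should therefore be checked. Divide C by the factor by which Triton changes the free tPA rate. If this corrected C clearly exceeds A, substrate entry may be limiting and B/A will read low. In that case, use 100 × [1 − (A − B)/C] with the corrected C.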